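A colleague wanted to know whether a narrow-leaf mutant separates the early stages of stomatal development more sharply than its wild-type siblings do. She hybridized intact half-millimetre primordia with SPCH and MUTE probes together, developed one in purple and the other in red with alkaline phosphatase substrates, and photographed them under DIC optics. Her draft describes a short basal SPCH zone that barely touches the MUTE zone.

In review, that separation remains unproven. Chromogenic substrates show the crowded basal zone but may leave isolated SPCH cells farther up invisible, making overlapping domains look nearly separate. She should remap both genotypes by tyramide-amplified fluorescence, give the tissue two days in ClearSee containing 1% Calcofluor White, and locate positive cells along the entire blade by confocal microscopy, alongside sense controls. Separate samples with DIG probes will do for comparing regions, since the gain comes from the detection. Only a claim about co-expression within cells requires both probes together.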